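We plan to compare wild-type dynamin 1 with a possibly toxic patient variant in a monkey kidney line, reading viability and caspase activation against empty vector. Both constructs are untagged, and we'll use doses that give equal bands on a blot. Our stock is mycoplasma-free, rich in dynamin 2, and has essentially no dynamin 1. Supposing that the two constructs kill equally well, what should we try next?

Best answer: Most people would ask whether weak expression of the variant was disguising its potency, but your matched bands take care of that.

I'd look instead at the fact that another family member is already doing much of the missing protein's job. When a cell has enough of an activity, a further supply may be an overdose, even if every added molecule is normal. Two constructs could then kill equally for different reasons.

In your cells, wild-type dynamin 1 plus resident dynamin 2 might be that overdose, while the variant does damage of its own. The gap would shrink, and you could abandon a real gain of function. I don't know that dynamins behave this way, and excess activity is only a proposed explanation for this kind of masking.

Still, equal toxicity with a paralog present doesn't clear a variant, so try depleting dynamin 2, ideally in your first run. Give control or dynamin 2 siRNA, then transfect each group a day later with vector, wild type or variant. Cells need dynamin for endocytosis, so find a knockdown that the vector cells tolerate. Blot for depletion at harvest, normalise to vector within each siRNA, and repeat with a second siRNA. You're looking for wild-type toxicity to vanish while the variant's remains. If both still kill, check the knockdown and titrate expression before concluding anything.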